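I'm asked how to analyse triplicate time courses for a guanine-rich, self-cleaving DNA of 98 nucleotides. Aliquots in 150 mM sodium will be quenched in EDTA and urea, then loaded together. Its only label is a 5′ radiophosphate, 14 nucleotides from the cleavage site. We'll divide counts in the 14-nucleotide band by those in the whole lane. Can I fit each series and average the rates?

Unequal loading would be most people's worry, but each lane supplies its own denominator.

I pause instead at identifying product by mobility, since anything travelling with it would count as cleavage. Salt lets some intact guanine-rich strands fold in urea and run like the long product, which can hand a selection to non-catalysts.

That may well happen in these tubes, but it would alter my answer only by moving counts into the measured band. A folded 98-mer might run in the eighties, nowhere near 14, and it remains in the lane total either way. Neither number changes. I'll keep the workup, fit each time course separately, and report the mean rate with its spread.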